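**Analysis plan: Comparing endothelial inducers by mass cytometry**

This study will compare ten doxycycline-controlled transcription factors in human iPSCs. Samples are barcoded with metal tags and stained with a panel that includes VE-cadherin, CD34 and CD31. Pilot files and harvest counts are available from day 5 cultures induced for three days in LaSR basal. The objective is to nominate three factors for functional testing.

No factor will be ranked until it has been measured in LaSR basal, mTeSR and plain DMEM/F12, each with and without day 2 replating. The pilot cannot distinguish weak factors from unfavorable culture. Omitting replating can cost SOX17 around nine-tenths of its VE-cadherin positivity, and an unfavorable medium can cost ETV2 about two-thirds of its conversion.

Replated samples will be dissociated with Accutase and seeded at about 18,000 cells/cm² on laminin-511 fragment, with 5 µM Y-27632 and continued doxycycline. Induction length, growth factors and maintenance medium will be fixed. Matched uninduced samples will define each marker's gate.

We will report each marker's positive fraction and its yield per starting cell:

Yield = (positive fraction × cells harvested) ÷ (fraction of day 2 suspension replated × starting cells).

For undisturbed cultures, the denominator is simply the starting cell count.

Nominations will use each factor's best reproducible condition and require confirmation in an independent line. Because support for replating is largely limited to one SOX17 line, its effect will be estimated separately for every factor.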